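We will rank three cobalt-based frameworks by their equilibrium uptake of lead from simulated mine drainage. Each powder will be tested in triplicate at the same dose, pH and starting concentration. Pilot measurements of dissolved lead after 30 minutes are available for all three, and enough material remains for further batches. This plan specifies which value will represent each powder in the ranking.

Uptake can peak and then decline when a sorbent changes structure during a test. ZIF-8, even in excess, can lose roughly a fifth to a quarter of the copper it reproducibly holds at half an hour. Evidence across laboratories is mixed and may not transfer to lead, so the analyst must check each powder. We will collect closely spaced readings through two hours, plus readings at 6 and 24 hours. Rankings will use the mean of successive late uptakes that agree within error. Earlier maxima will be reported as transient, and unsettled curves will be extended.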